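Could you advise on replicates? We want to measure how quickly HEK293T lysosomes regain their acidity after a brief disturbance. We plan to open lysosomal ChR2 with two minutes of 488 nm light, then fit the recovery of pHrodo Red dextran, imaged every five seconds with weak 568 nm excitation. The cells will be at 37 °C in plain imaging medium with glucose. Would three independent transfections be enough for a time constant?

Most people would ask whether imaging keeps the channel open during recovery, but ChR2 barely responds at 568 nm.

Before counting dishes, notice that the machinery whose recovery you want to time will also be working during the disturbance. An active transporter needn't hold a constant rate when a channel opens beside it. If the channel changes the electrical load, the transporter may more than cancel the leak.

Your transporter is V-ATPase, and in HEK293T cells ChR2 stimulation makes lysosomes more acidic, probably because departing cations allow extra pumping. Expect pHrodo to brighten during the light. Any later relaxation would be a return from excess acidity, so its time constant wouldn't describe reacidification, however many transfections you averaged.

Being permeable to protons doesn't make ChR2 an alkalinising tool while the pump runs. It becomes one under bafilomycin A1, but that disables the very process you want to time. Switch to the lysosomal chloride pump NpHR3.0, coexpressed with lysosomal pHluorin. Stimulate at 594 nm, image with dim 488 nm light, and expect brightening over one to three minutes. Use the lowest power that gives a clear rise in F/F0 while illuminated controls without opsin stay flat. How long the shift lasts isn't established, so run a pilot that follows the signal well past lights-off. Then set your recording length from that decay, and your replicate number from its variation between transfections.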